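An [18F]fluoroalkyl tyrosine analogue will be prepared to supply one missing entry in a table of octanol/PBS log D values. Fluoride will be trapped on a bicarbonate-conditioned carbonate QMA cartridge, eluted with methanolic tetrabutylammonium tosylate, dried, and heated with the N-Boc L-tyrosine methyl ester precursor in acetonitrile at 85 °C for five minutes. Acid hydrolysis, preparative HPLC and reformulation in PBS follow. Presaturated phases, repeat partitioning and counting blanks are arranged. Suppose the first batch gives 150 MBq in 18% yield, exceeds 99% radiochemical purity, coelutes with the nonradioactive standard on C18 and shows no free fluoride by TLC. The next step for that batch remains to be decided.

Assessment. The batch has to deliver a single ratio of counts, so any defect matters only insofar as it could shift that ratio. A zwitterionic tyrosine analogue is expected to favour the buffer, perhaps with a log D between −1 and −2. At the lower value, 0.5 MBq per tube leaves about 5 kBq in the octanol, far above counter background. Even after two half-lives, nearly four hours, more than 35 MBq would remain, so the modest yield imposes no constraint.

Stereochemistry is the least documented property. Heating a protected amino ester with fluoride and any eluted bicarbonate could cause some racemisation, and C18 coelution would not reveal it. However, octanol and PBS are effectively achiral, and enantiomers partition identically between them. Even a full racemate would return the value of the L compound. Chiral analysis would matter for transporter or imaging work, but cannot alter this entry.

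Tetrabutylammonium could in principle draw the anionic fraction into octanol as an ion pair. Yet if 20 µmol were used and as much as 1% survived preparative HPLC, a 5 mL formulation would contain 40 µM. Diluting about 20 µL into several millilitres brings that below 1 µM, against roughly 150 mM sodium, for a tracer that is mostly net neutral at pH 7.4. The same dilution makes residual HPLC solvent negligible.

A lipophilic radioactive impurity has more leverage. At a true log D of −2, just 0.5% of incompletely deprotected material would raise the octanol counts by half, or nearly 0.2 log units, despite the stated purity. Such species should separate widely from the free amino acid on HPLC, though, and the repeat partitioning already arranged would strip out any remainder and expose it as a drifting ratio. Undetected traces of fluoride would barely change the already dominant aqueous counts.

The batch can therefore be judged fit for purpose with high confidence. It will go directly into the octanol/PBS measurement as planned, without further characterisation or resynthesis.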